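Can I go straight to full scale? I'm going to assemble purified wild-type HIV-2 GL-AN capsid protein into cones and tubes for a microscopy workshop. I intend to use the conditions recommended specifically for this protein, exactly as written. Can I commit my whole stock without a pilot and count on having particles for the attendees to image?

Run a pilot, because this assembly doesn't behave alike in every lab. The right starting recipe is 200 µM protein, 1 M potassium glutamate, 1 mM inositol hexakisphosphate and 50 mM potassium HEPES, pH 7.0, held at 37 °C for one hour. Expect assembly to begin within minutes. NaCl generally yields little or nothing, and more acidic glutamate yields mainly spheres.

Alongside it, substitute 1 M sodium glutamate, 1 M NaCl and 3 M NaCl. Track absorbance at 350 nm and check by electron microscopy, as cloudiness could be aggregate. Commit your stock to the condition showing cones and tubes.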